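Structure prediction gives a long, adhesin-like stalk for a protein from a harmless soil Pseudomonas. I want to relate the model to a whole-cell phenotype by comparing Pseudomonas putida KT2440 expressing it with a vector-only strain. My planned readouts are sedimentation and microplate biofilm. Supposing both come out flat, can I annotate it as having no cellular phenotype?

Try pulling the cells into a pellet and watching it come apart first. Two Photobacterium damselae adhesins slow that process in a host where both your readouts stay flat. A similar fold doesn't guarantee similar behaviour, but it is cheap to find out.

Use late-exponential cells diluted in medium to OD600 0.5, with 5 mL in each 15 mL tube. After 5 minutes at 3,220 g and 4 °C, move the tubes to a room-temperature roller at 33 rpm, keeping pellets whole and supernatant in place. Take triplicate supernatant OD600 readings at 0, 30, 45, 60, 90 and 120 minutes. Then resuspend completely and make sure the totals agree. Should your control collapse immediately or never budge, try changing the spin and time points.

Reproducibly slower clouding earns the annotation "increases resistance to dispersal". Writing "binds cells together" would outrun the evidence. If both pellets erode gradually at the same pace, verify surface display and write "no effect detected under these conditions". Leave the field blank until you have run this.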